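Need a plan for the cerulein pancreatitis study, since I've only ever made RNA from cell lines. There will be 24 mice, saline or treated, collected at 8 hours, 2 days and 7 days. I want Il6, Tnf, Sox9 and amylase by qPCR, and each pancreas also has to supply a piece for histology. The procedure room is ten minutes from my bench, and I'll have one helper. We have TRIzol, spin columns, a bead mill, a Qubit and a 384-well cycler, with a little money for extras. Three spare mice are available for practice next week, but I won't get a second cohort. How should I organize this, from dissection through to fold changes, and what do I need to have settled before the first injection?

Settle RNA preservation first, because pancreatic RNases act within minutes. On the spare mice, compare snap-freezing with RNAlater injected into the excised piece, and buy TapeStation runs, aiming for RINe 7 or above. Don't substitute Qubit RNA IQ, which may overrate badly degraded RNA.

- Beforehand, fix approvals, dosing and time zero, validate primers, and randomize four mice per treatment per time.
- Stagger mice ten minutes apart. Preserve two 10 to 20 mg pieces immediately in the procedure room, while your helper formalin-fixes a consistent region.
- Bead-mill without thawing in 1 ml cold TRIzol, then column-purify with DNase, mixing groups across batches.
- Check RINe on all 24, since unequal degradation can mimic expression changes. Re-extract failures from the second piece.
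- Reverse transcribe 500 ng and run triplicates with no-RT and no-template controls, diluting cDNA 1:5 (about 1:1,000 for Amy2).
- Normalize to the stablest two of Rplp0, Ppia and Hprt. Analyze ΔCt by two-way ANOVA and report 2^(-ΔΔCt) against time-matched saline, unless baseline Il6 is undetectable.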